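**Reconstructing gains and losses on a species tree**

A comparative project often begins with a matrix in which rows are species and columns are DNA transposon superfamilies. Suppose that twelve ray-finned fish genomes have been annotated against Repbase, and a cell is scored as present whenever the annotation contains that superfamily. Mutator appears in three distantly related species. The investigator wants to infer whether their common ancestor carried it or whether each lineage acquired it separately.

Reconstruction treats each cell as an observation, yet these cells merely repeat database classifications. A single wrong entry could supply all three presences and suggest transfers that never happened.

Rebuild the column from protein evidence. Retrieve the underlying consensuses, obtain their six-frame translations, and add these to a curated Mutator catalytic domain alignment that excludes the entries under examination. Score a presence where the DDE triad and neighbouring conserved motifs line up. Where no family passes, record "none confirmed", remembering that decayed elements may have lost the domain. Without any confirmed presence, there is no supported acquisition to explain.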